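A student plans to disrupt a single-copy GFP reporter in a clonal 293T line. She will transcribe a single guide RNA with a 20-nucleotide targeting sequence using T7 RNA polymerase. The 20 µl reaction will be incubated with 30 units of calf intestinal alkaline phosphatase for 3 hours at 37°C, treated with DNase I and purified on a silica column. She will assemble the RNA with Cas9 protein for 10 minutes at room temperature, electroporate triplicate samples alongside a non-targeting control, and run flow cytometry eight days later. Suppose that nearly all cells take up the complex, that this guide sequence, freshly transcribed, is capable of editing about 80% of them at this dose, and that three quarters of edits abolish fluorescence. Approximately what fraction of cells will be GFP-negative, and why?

The expected fraction depends on whether the guide is still as active at electroporation as it was when freshly transcribed, and on whether editing has become visible by the time of flow cytometry.

The main question is the three-hour phosphatase incubation. Calf intestinal phosphatase removes the 5′ triphosphate but does not cut the RNA backbone, and Cas9 does not need those phosphates to load a guide or cleave DNA. Leftover nucleotides compete for the enzyme and could leave some guide phosphorylated, but that guide still works, and 293T cells respond only weakly to triphosphate RNA. Magnesium in the transcription buffer can promote hydrolysis, although this is slow at 37°C, and transcriptions are routinely run for longer. Lowering editing appreciably would require the loss of a substantial share of the full-length guide, which is unlikely with RNase-free reagents. The column then removes the enzymes, and ten minutes is enough for assembly with Cas9.

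A second possibility is that GFP made before editing could keep knockout cells fluorescent. Most cutting and repair occur within the first two days, leaving about six days for the protein to disappear. With a half-life of roughly a day and about one division a day, fluorescence should fall by roughly a thousandfold or more, so carryover should hide very few knockouts.

About 60% of the cells should therefore be GFP-negative, on top of any small background seen with the non-targeting control. Nearly all cells receive the complex, about 80% are edited, and three quarters of those lose fluorescence, giving 0.80 × 0.75 = 0.60. Because the reporter is single-copy, one disabling edit is sufficient. The remaining cells comprise about 20% that are unedited and 20% with edits that preserve fluorescence, such as tolerated in-frame changes.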